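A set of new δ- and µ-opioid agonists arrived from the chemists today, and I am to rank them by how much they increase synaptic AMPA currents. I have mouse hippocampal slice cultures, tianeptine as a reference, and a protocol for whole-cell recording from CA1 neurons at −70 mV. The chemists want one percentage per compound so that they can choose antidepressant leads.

These currents come from cells whose polyamines are diffusing into the pipette. That can unblock calcium-permeable AMPA receptors and use up the enhancement I want to rank, since δ agonists and tianeptine seem to release the same block. I will therefore add 100 µM spermine to the internal and score compounds under GABA-A blockade. Labs disagree and cultures may differ, so I will first compare tianeptine with and without spermine, recording from break-in. Direct µ enhancement is disputed, so those compounds also get field recordings with inhibition intact and blocked.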